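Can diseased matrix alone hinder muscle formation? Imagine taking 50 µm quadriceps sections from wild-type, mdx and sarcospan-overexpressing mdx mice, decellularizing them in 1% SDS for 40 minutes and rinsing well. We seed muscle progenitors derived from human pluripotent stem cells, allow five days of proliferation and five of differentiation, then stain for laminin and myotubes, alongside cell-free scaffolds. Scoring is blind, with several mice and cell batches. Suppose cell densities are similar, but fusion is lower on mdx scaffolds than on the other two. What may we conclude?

If this result turned out to be misleading, I would look first at decellularization. Fibrotic mdx tissue might retain more SDS or cell debris, and laminin staining of cell-free scaffolds would reveal neither. But 50 µm sections are thin enough to extract and rinse efficiently, and enough residual detergent to impair fusion would probably also reduce attachment or growth over ten days. Your similar cell densities argue against that, and against poor fusion simply reflecting fewer neighbours. A subtle effect of residues is possible, but it is an unlikely main explanation.

The other thing your controls cannot see is whether stem cell-derived human progenitors read mouse matrix as native satellite cells would. They are relatively immature, so the size of the response could differ. However, the same cells meet mouse matrix in all three groups, and the main laminin and collagen interactions are well conserved. A general species mismatch would affect every scaffold, so lower fusion specifically on mdx still requires a difference between the matrices. Cell source limits how far you can generalize without undermining the comparison.

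You may conclude that decellularized mdx matrix is sufficient to reduce fusion of these progenitors, without living dystrophic fibres, inflammatory cells or a circulation, and that matrix from sarcospan-overexpressing mdx muscle supports fusion better. The experiment does not identify whether composition, stiffness or architecture is responsible, or how much this contributes to failed regeneration in living muscle.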